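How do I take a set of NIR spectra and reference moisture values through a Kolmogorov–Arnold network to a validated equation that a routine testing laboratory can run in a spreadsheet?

Train a small network on a few inputs, convert it to a formula, and validate that formula independently. Start with about 150 samples spanning your moisture range, reserving 20% by batch.

Apply SNV, then choose three to six wavelengths using training data only, including the water bands near 1450 and 1940 nm. Scale the inputs and fit in pykan with one or two hidden nodes, grid 3 and lamb around 0.001. Prune, pass all training samples through, run auto_symbolic with linear and quadratic functions, refit with lamb=0, and export with symbolic_formula.

Conversion can vary between identical runs, so repeat it within and across seeds, saving every equation. Choose by accuracy and agreement with the network on an inner validation split. Alternatively, a KAN with Chebyshev edges needs no conversion.

Report the equation's RMSEP, bias and slope on the reserved samples, following ISO 12099 for grain or feed. If PLS does as well, use that, as it is easier to maintain.

Build the spreadsheet with preprocessing, full-precision coefficients and out-of-range flags. Confirm it matches Python, lock it, and run a daily check sample.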